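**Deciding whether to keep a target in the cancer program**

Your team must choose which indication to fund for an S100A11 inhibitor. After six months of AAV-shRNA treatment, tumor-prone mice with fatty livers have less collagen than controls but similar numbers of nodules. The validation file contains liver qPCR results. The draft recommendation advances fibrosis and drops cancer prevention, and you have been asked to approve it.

Hold the decision until the stored livers have been blotted. Months of S100A11 silencing can lower S100A10 protein without a warning from qPCR or short culture assays. Because S100A10 loss reduces scarring and raises tumor numbers in fatty liver, both halves of the recommendation could be wrong for a selective inhibitor.

1. Quantify both proteins with antibodies that tell them apart. Divide loading-corrected signals by the control-vector mean, and compare them with mRNA from the same animals.
2. Analyze tumor volume separately, since it can shrink while counts hold steady.
3. If S100A10 is low, commission a matched S100A10-only knockdown. Reports conflict on whether this adds or removes liver fat, so check in your model before forecasting a steatosis benefit.
4. Rank the indications after repeating the knockdown with S100A10 restored, and confirm with another hairpin. Subtraction cannot replace this, as the effects may not add.

The coupling has little replication, and hidden tumor protection remains a hypothesis. If your blots show S100A10 intact early and late, this objection falls away.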